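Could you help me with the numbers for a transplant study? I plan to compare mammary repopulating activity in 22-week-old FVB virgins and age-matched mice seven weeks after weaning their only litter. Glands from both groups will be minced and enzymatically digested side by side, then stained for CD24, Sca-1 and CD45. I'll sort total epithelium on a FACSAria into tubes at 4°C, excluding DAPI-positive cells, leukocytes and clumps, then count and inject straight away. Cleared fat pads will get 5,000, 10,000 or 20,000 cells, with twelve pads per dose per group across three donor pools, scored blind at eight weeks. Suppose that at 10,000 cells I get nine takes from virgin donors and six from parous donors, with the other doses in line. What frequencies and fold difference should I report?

A repopulating cell must first escape the gland. Basal cells can remain in undigested fragments or be discarded as clumps, and parous stroma might digest differently. However, involution is essentially complete by seven weeks, and side-by-side processing makes a large recovery bias unlikely. The cell must then fall within the sort gate, which it should if total epithelium includes the CD24-low basal population.

Next, it could pass as DAPI-negative but die after sorting, perhaps more often if it came from a parous donor. To explain the whole result, parous repopulating cells would have to survive only half as well as virgin cells. That is unlikely for cells from resting glands that are collected cold, counted after sorting and injected immediately. Leakage and failed engraftment then remove further cells from both groups, lowering the absolute frequencies while largely preserving their ratio.

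Finally, several successful units in one pad become a single take, so a Poisson correction is needed. The mean number of units per injection is the negative natural logarithm of the fraction of empty pads. This gives −ln(3/12) = 1.39 for virgins and −ln(6/12) = 0.69 for parous donors.

The frequencies to report are about 1 in 7,200 sorted epithelial cells for virgins and 1 in 14,400 for parous mice, a twofold reduction. Final values should come from a single-hit fit across all three doses. If those agree, the 95% interval for the fold difference will be roughly 1.0 to 3.8, before allowing for variation between pools.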